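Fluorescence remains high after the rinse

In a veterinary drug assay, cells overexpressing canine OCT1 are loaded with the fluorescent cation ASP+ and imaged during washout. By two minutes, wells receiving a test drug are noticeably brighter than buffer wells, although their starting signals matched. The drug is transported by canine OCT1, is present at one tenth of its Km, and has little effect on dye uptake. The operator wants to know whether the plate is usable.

Most people first repeat the rinse, assuming that so little drug cannot matter. However, a second OCT1 substrate can slow export enough to roughly double retention within two minutes, possibly from inside. Low external occupancy and unchanged uptake do not exclude this.

Keep the plate and rule out drug fluorescence. Then compare drug-to-buffer signal ratios at 0, 0.5, 2, 5 and 10 minutes in OCT1 and empty-vector cells, and measure intracellular drug. An OCT1-dependent gap supports inhibited efflux. Evidence across pairs and species is thin, so confirm by quantifying extracted dye.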